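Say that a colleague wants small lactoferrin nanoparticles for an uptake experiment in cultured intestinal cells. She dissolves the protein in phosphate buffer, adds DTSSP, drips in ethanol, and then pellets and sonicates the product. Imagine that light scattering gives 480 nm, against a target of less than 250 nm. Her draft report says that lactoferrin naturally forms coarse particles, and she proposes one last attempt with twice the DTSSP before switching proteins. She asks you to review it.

The report would blame lactoferrin for a size that the recipe may have produced. In ethanol desolvation, a protein can form larger particles as more DTSSP is included, so doubling the dose could take her further from the target. Whether lactoferrin responds this way needs a direct test.

She should divide one stock into three aliquots and desolvate them with no DTSSP, a low dose and a high dose. The aliquot without DTSSP gets fixed afterward. To do that, she can pellet it, sonicate it into DPBS, stir with 5 mM DTSSP for an hour at 4 °C, and quench with 30 mM Tris-HCl, pH 7.4, for 15 minutes. All three need the same final collection and sonication, followed by measurements of diameter and recovered protein.

If the aliquot fixed in buffer redissolves, she should try the lowest early dose that preserves it. If diameter is unchanged or decreases with dose, she should vary pH or protein concentration. If it is the smallest and enough protein remains, she should adopt that preparation for the uptake work.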